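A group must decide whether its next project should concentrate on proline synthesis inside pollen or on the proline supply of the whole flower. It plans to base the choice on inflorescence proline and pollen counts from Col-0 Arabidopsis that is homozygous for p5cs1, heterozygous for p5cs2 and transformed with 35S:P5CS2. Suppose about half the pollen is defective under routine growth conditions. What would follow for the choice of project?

Work backward from the count. Grains could fail because the whole flower lacks proline, or despite a normal overall level. Separating these possibilities requires flowers with a normal level.

Routine conditions do not provide them. In this mutant, inflorescence proline is low with 35S:P5CS2, whatever the rosettes contained earlier. Both possibilities therefore predict the supposed count, and it cannot guide the choice.

Mild salt supplies the missing condition by returning inflorescence proline to approximately the unstressed wild-type level. Because new flowers keep forming, apply 100 mM NaCl twice weekly from the onset of flowering to the end of the experiment. Because salt has effects of its own, apply it equally to wild type and the untransformed mutant. Then measure proline and score pollen during treatment.

About half the grains remain defective, but a flower-wide shortage no longer explains it. This does not show that proline reached the grains, and 35S is essentially inactive in maturing pollen. Expressing P5CS2 in pollen itself, however, rescues it fully. Run the salt-treated test and center the project on synthesis within pollen.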